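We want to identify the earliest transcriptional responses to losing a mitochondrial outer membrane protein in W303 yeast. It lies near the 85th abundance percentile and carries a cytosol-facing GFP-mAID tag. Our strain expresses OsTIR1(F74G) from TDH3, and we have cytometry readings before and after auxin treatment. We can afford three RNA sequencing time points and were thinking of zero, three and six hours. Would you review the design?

Settle the receptor level before paying for libraries. TDH3 can strip out some protein before treatment and leave more afterwards than ADH1 does. Your baseline could then be partly adapted and your treated cells incompletely depleted, shrinking the responses you want.

First, rebuild with integrated ADH1-driven OsTIR1(F74G), which already provides sufficient receptor. Keep the old strain for comparison, because the penalty is known from few proteins and does not affect every target.

Second, replace mAID with mIAA7 or AID*, still facing the cytosol. Expect untreated levels to shift by roughly a tenth with mIAA7, a fifth with AID* and a third with mAID.

Third, pilot 0.5 µM adamantyl-auxin on growing cells, measuring at 0, 15, 30, 60, 90 and 120 minutes. Higher doses, up to 5 µM, are mainly worth trying for very abundant proteins.

Fourth, call those readings F(t), and measure untagged cells (B) and tagged cells lacking receptor (N). Calculate basal loss as 1 − (F(0) − B)/(N − B) and the remaining fraction as (F(t) − B)/(F(0) − B).

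Fifth, check the speed. At your protein's abundance, about 90% can disappear in 30 minutes and over 95% in 60. Needing two hours or longer is more typical of the top 5%, so a plateau above 10% deserves attention here.

Sixth, if it stalls, test RNR1 alongside ADH1 before trying extra receptor or localisation signals. Choose the strain with least protein at harvest and tolerable basal loss.

Seventh, if the baseline is still too depleted, induce receptor through GEM-GAL with 800 nM estradiol shortly before auxin. Simultaneous addition delays depletion about an hour, and overnight induction gives more basal loss than ADH1. Give the controls estradiol too.

If the pilot confirms rapid removal, sequence at 0, 30 and 60 minutes. By three hours, secondary responses may obscure the early ones.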